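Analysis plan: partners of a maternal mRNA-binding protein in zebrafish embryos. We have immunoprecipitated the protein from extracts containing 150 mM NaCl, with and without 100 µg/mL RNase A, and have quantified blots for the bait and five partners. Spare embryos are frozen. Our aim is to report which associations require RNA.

Digestion took place only at 150 mM NaCl, where compact mRNA-protein particles can withstand this dose, so RNA-bridged partners could appear independent. Before classifying persistent partners, we will digest fresh extract at 150, 450 and 600 mM, each alongside an enzyme-free control, then immunoprecipitate. Retention will be partner/bait after digestion divided by partner/bait in the matching control. Values near one that drop as salt rises will indicate shielded RNA bridges. Partners removed by salt alone will remain unclassified. Evidence for shielding is limited, so this series will test whether it occurs in embryos.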